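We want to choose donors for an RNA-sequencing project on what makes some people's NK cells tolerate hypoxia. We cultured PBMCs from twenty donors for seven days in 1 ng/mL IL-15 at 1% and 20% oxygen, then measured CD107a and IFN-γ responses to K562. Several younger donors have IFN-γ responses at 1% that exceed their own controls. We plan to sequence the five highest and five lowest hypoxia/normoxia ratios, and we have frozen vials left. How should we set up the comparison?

Rebuild the ranking before paying for sequencing. By day 7, normoxic NK cells have divided, which tends to lower their cytokine output, while hypoxic cells have barely cycled. Your apparently tolerant donors may just have the fastest-growing controls, and you could end up finding proliferation genes. First plot both arms separately to see whether high ratios come from small denominators.

Then thaw whole PBMCs, add a division-tracking dye, and repeat the assay on day 3, when suppression of both markers should be visible. Stimulate for five hours at the culture's own oxygen level. Rank donors on (K562 − background at 1%) / (K562 − background at 20%), using percent-positive NK cells.

For a few donors from each extreme, also harvest on day 7 and compare IFN-γ within the same generation. If the advantage shrinks, division is contributing. This check matters because that explanation is plausible but unproven. Check the age groups the same way.

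Finally, confirm tolerance by measuring target death. Day 7 degranulation can look normal in cells that still kill poorly.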